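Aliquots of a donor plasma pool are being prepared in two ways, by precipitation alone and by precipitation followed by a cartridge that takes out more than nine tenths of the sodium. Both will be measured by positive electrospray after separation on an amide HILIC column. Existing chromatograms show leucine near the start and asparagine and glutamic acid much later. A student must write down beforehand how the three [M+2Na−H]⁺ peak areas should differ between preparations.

To contribute to an adduct peak, a molecule must survive preparation, become an ion and carry sodium. Call these successive fractions R, E and f. Area is roughly proportional to their product, so:

Desalted area / original area = (R′/R) × (E′/E) × (f′/f).

The intuitive forecast of smaller peaks assumes that only f changes. However, sodium elutes as a broad band that depresses E. With equal recovery, **the adduct grows whenever E′/E exceeds f/f′**. If f were halved, for example, anything more than a doubling of efficiency would enlarge the peak.

To apply this, locate sodium by its formate cluster at m/z 226.95. If asparagine and glutamic acid follow it, predict increases, since suppression probably limits them more than sodium supply does. Early, less polar leucine probably has less efficiency to regain, so predict a decrease.

This explanation is plausible but unproven. Test it by comparing absolute areas and by infusing labelled analytes after the column. For each ion and extract, calculate 100 × (extract signal / solvent blank signal) − 100. Desalting should raise the late analytes' adduct values.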